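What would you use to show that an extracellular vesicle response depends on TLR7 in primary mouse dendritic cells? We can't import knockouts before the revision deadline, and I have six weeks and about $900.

I'd use two chemically unrelated TLR7 inhibitors and show that each is selective in your cells. IRS661 with a matched control oligo, plus the small molecule enpatoran (M5049), is a sensible pair. For the control, order a phosphorothioate scramble of IRS661 without CpGs, G runs or the 5′ TGC motif, since the usual "inactive" 15-mer can itself induce IL-6 and IFN-α in mouse plasmacytoid DCs. Enpatoran also inhibits TLR8, which is much less of a concern in mouse cells. Get quotes now, but small quantities should fit your budget if you already have ELISA reagents and can borrow agonists.

Spend the first two weeks growing cells and titrating. Try IRS661, with a phosphorothioate backbone, at about 0.3 to 3 µM and enpatoran at 10 nM to 1 µM, added 30 to 60 minutes before stimulation. Choose the lowest doses that block a submaximal R848 response while sparing CpG and LPS responses and viability. The CpG control matters most, since vesicles can carry DNA and inhibitory oligos can also affect TLR9. A scramble isn't necessarily inert either, so run it equimolar with IRS661 and check that it matches vehicle, with and without R848, on every cytokine you'll report.

Use the next three weeks for three independent experiments, with separate mice and at least two vesicle preparations. Include vehicle, control oligo and a mock isolation from unconditioned medium, and measure the same cytokine as in your manuscript at a vesicle dose below saturation. Start marrow cultures weekly so that one failure doesn't cost you the deadline. Oligos can interfere with uptake, so check that labeled vesicles still enter the cells if the control oligo also inhibits.

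Meanwhile, ask whether a lab in your country could send TLR7 knockout and matched wild-type femurs. Bones shipped overnight in cold medium grow DCs well and usually involve much less paperwork than live mice. That would be your strongest evidence, possibly for just the courier fee.

If the reviewer insists on genetics and no marrow is available, Cas9 ribonucleoprotein electroporation of marrow cells is the fallback, provided a neighbor has it working. I'd avoid siRNA, which can itself stimulate TLR7. With inhibitors alone, write that the response is blocked by two independent TLR7 antagonists and acknowledge the missing genetic test.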